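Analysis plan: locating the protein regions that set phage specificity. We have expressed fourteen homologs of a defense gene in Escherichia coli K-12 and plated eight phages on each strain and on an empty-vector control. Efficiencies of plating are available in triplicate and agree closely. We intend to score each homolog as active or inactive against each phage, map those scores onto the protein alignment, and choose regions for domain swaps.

A plaque is counted whenever an infection spreads far enough to be seen, which can happen even when a defense sharply reduces the progeny per cell. Some homologs scored as inactive could therefore be protective, and would point us to the wrong regions. Agreement among replicates cannot exclude this.

Before mapping, we will measure multiplication in liquid for all 112 pairs. Equally induced, equally dense exponential cultures, checked for equal growth, will receive 0.001 to 0.01 phage per cell. The same dose in cell-free medium will give the input. We will sample at about three hours, adjusted so that the control has amplified at least a hundredfold without plateauing, then remove cells and titer on one defense-free strain.

With R = final titer / input titer, protection is log10(R of control / R of homolog), reported with its uncertainty from three biological replicates. Homologs will be compared within each phage, alongside their plating results, since the evidence favoring liquid comes from only one defense family. Only pairs negative in both assays will be mapped as "no defense detected."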